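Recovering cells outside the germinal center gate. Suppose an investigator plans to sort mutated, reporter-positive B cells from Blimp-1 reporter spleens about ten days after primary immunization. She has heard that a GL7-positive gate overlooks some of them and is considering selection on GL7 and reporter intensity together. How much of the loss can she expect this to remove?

The usual first move is to drop GL7 altogether, but this admits mostly unmutated GL7-negative dim cells along with the mutated bright ones. Using both signals is the best bet. It is workable, but improved yield or purity has not been demonstrated, and the missed cells must be counted in her material.

Among B220-positive, IgD-low, CD95-positive cells, she should retain GL7-positive reporter-expressing cells, add bright cells with little or no GL7, and reject GL7-negative dim cells and conventional plasma cells. She should adopt this default and count the added fraction before promising any gain.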